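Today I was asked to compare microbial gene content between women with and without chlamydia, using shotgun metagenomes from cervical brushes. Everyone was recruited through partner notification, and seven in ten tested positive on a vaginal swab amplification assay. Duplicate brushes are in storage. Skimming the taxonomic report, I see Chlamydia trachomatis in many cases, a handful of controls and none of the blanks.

Those controls could well be infected. At this prevalence, 95% sensitivity means about a tenth of negatives are misses. The assay needs fewer organisms than shotgun sequencing does, but it never saw these brushes, so I can't write the reads off as index hopping.

I'll request separate extractions of the duplicates and replicate C. trachomatis qPCR. I expect most to confirm, though on slender evidence, so blanks and women negative by both methods go in to reveal background. Whoever confirms becomes a case before I compare genes. I'll keep the clinic's labels for a sensitivity analysis.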